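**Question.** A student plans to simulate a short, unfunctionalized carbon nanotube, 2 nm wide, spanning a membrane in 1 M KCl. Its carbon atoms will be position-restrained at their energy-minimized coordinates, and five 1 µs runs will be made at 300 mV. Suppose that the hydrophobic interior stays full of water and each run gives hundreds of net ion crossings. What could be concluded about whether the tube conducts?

**Model answer.** Poor sampling is the obvious concern, but hundreds of crossings in each of five runs dispose of it.

The walls are held in place, which can mislead whenever their movement would change the quantity measured. In the BK potassium channel, restraints stop helices from converging and swinging oily side chains inward, so a pore that would otherwise dry out goes on conducting.

That error needs a closing motion to suppress. This tube is a stiff, covalently bonded cylinder, already at its relaxed geometry, with neither separate helices nor side chains. The restraints mainly stop it drifting and vibrating. The student can conclude that the modelled tube conducts, and calculate the current as net charge transferred divided by time.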